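A plankton ecologist would naturally assume that a seasonal switch in feeding mode, inferred from environmental RNA, is real if it survives resampling of the reads. Yet changing the reference database can erase it, probably because genes missing from a reference look unexpressed. Every resample had the same gaps.

Likewise, a fitted survival curve can confidently attribute a drug's benefit to slower ageing, while another mouse cohort shows the benefit without that explanation. Compensating parameters and husbandry are probably responsible. In each case, the error estimate omits whatever stayed constant.

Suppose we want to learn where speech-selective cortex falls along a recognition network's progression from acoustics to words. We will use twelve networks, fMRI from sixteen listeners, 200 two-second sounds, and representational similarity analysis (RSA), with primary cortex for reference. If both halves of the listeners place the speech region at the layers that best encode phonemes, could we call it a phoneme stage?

Both halves would depend on RSA, just as all the resamples depend on one database. RSA penalises a layer for features the brain lacks, while regression can weight them away and may favour a layer with quite different content. "Phoneme stage" would therefore sound better supported than it is. Unlike the lifespan problem, this one calls for no new cohort. Best layers can recur almost exactly across listeners while differing between metrics, so proceed as follows.

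1. Assign layers by both RSA and cross-validated ridge regression, scoring on held-out sounds.
2. Convert each to relative depth, (index − 1)/(number of layers − 1).
3. Correlate depths between metrics, and between listener halves within each. Low values within a metric mean noise. High values within and low values between mean metric dependence.
4. Name the phoneme layers only if both metrics select them. Otherwise report only what both support, such as speech cortex lying deeper than primary cortex.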